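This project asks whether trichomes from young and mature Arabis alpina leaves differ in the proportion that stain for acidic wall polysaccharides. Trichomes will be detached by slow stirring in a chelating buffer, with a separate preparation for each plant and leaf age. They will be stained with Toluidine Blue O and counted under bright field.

**Staining time.** We will establish the incubation before comparing ages. Stirred Arabidopsis trichomes need roughly an hour, although five minutes serves for vortexed ones, probably because damage eases dye entry. A brief stain here could therefore mistake an age difference in permeability for one in composition. The Arabidopsis timing may not transfer to Arabis.

Aliquots from both ages will be held in 0.01% dye in darkness for 5, 30, 60 and 120 minutes. We will adopt one duration at which neither group's positive fraction is still increasing, extending the series if necessary.

**Outcome.** For each preparation, we will divide pinkish purple cells by all cells scored, tallying faint and clear cells separately. Ages will be compared within plants at the adopted duration only.

**Controls and interpretation.** A bead-vortexed aliquot will check the dye, and each preparation will also be tested with Ruthenium Red. Red walls alongside pale Toluidine Blue O samples will prompt revised staining conditions. Depletion will be suspected only if both stains remain weak despite extended incubation, and it will require chemical confirmation.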